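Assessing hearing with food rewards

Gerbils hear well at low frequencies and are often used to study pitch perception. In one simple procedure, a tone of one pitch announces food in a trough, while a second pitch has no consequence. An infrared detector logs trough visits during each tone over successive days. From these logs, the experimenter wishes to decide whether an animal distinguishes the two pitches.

Equal trough time need not mean the tones sound alike. An animal may express recognition through more visits or earlier ones, and its habit can change with practice.

Tabulate visit count, percent time and tone length minus first-visit latency for every presentation, entering zeros when the trough is untouched. Convert these to z-scores within each gerbil, keeping pitches and days together. Extract that gerbil's own first principal component, signed toward approach, and contrast its scores between pitches. Always present the three underlying measures as well, both to verify the composite and to reveal discrimination it misses.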